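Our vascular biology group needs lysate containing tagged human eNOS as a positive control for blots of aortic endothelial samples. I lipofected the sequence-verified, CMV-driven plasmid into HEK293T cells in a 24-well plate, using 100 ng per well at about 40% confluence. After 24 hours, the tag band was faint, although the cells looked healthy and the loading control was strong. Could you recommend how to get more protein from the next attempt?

Ordinary transfection optimization is the right approach. In primary endothelial and smooth muscle cells, weak expression can reflect cGAS–STING sensing of plasmid DNA, and temporary TBK1/IKKε inhibition with MRT67307 can help. Your plasmid is going into HEK293T cells, which lack a functional cGAS–STING response. The protein's endothelial origin does not change that, so you have no reason to add the inhibitor. Your low DNA dose, sparse culture and early harvest are the likelier explanations.

1. Seed healthy cells in 500 µL complete medium per well so that they reach 70–90% confluence on the day of transfection.
2. Check the plasmid's concentration and purity, and use a transfection-grade preparation.
3. For each well, dilute 500 ng DNA in 25 µL Opti-MEM and add 1 µL P3000.
4. Dilute Lipofectamine 3000 in a separate 25 µL of Opti-MEM. Try 0.75 µL and 1.5 µL of lipid in parallel wells.
5. Combine the DNA and lipid solutions, wait 10–15 minutes, and add the mixture dropwise. Include one well with a GFP plasmid and another with empty vector.
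6. Leave the complexes on. These cells usually tolerate them, but change the medium gently if they look stressed.
7. Inspect the GFP well the next day, when most cells should be fluorescent.
8. At about 48 hours, rinse gently with cold PBS and lyse with protease inhibitors. Load equal amounts of protein and probe for both the tag and eNOS.

If GFP is also weak, check the lipid reagent and test the culture for mycoplasma. If GFP is bright but the eNOS band stays faint, check the tag antibody and the transfer, since a protein of roughly 135 kDa may need longer to leave the gel. Once you have a strong band, freeze the lysate in single-use aliquots.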